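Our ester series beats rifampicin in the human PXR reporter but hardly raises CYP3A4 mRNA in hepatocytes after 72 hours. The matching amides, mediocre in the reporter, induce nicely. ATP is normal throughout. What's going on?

The hepatocytes are most likely hydrolysing your esters to inactive acids. They are rich in carboxylesterases, especially CES1, while most reporter lines have far less. The amides resist hydrolysis, so they win over 72 hours despite being weaker agonists.

To confirm it, incubate one or two matched pairs with hepatocytes and follow parent and acid by LC-MS at 0, 0.5, 1, 2, 4 and 24 hours. Include cell-free medium, since serum can also cleave esters, and quench straight into cold acidified acetonitrile. Run the acid and alcohol in the reporter too. Rapid conversion to inactive products would largely settle it.

For a functional check, measure CYP3A4 mRNA at 8 and 24 hours with and without the esterase inhibitor BNPP at about 100 µM. Include BNPP alone and 10 µM rifampicin with and without it. More frequent dosing may help, but won't overcome a half-life of minutes. If parent disappears without acid forming, look for oxidation. If it persists, compare protein binding between the media and counterscreen against constitutive luciferase, since stabilising that enzyme can inflate reporter signals.

If you want induction, pursue the amides, hindered esters or an isostere such as an oxadiazole. If you're trying to avoid it, don't consider the esters cleared yet, because an oral dose could still activate intestinal PXR before being hydrolysed.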